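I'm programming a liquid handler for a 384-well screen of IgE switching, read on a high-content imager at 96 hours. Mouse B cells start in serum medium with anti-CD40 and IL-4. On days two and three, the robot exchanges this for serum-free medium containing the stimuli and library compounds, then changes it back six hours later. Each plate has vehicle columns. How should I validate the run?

Normalizing to vehicle is standard, but it hides a loss shared by every well. Your exchanges remove serum glucocorticoids, reducing IgE switching and shrinking the signal available for finding inhibitors. IgG1 hardly responds, so it is no safeguard. Dispense dexamethasone at about 100 ng/mL into the medium for both exposures, for compounds and vehicle alike. It adds no drug-binding protein. Beforehand, run a plate comparing zero steroid and a short dose series against wells exchanged identically with serum medium. Adopt the concentration that matches their IgE frequency without exceeding it.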